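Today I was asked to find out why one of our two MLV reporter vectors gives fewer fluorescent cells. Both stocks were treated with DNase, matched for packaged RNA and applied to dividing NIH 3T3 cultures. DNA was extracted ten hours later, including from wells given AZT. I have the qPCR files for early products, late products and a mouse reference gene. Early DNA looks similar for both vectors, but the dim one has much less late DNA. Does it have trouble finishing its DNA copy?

Scarce late DNA makes me ask where the copying took place. When MLV is permeabilized with melittin in a tube, a mix supplying dNTPs and IP6 can still give very little long product. It needs millimolar ribonucleotides as well, with 6.7 mM ATP or CTP being enough, and sturdy cores are no proof that the mix is adequate.

These vectors did their copying in living 3T3 cells. Cytoplasm already contains millimolar ATP along with the other ribonucleotides, and both vectors met the same surroundings. I have nothing to supplement and can do the ordinary analysis.

I will convert Cq values to copies with each amplicon's standard curve, normalize to the mouse gene, and use the AZT wells to check that carried-over plasmid is not supplying the late signal. Then I will compare late-to-early ratios across replicates. If the dim vector's ratio is consistently lower, I will report that it starts reverse transcription normally but accumulates less late product, and look at how the two constructs differ.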